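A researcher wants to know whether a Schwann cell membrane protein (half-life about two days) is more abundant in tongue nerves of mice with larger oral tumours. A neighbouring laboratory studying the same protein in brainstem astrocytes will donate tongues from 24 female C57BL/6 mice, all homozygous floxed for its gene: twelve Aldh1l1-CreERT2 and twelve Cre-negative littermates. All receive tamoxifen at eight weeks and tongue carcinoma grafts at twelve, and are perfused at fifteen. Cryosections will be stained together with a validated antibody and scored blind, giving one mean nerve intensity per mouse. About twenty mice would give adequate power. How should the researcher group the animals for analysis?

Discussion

The natural analysis regresses nerve intensity on tumour size, with each mouse contributing one point. Tumour size should stay continuous, since splitting it into large and small discards information. The question is whether all 24 mice belong to one population, which would meet the power requirement.

Tamoxifen could affect nerves or tumour growth, but every animal receives it four weeks before grafting, so it cannot distinguish the groups. Likewise, all carry the same floxed alleles and are female littermates, and joint staining with blind scoring handles the main technical biases. None of these features calls for separate groups.

Cre does differ, and the gene it deletes encodes the very protein being measured. Aldh1l1 is used as an astrocyte driver, but its expression extends outside the brain, including to some peripheral glia. Systemic tamoxifen reaches those cells, so recombination in tongue Schwann cells is a real risk, although its extent is unknown. Seven weeks separate induction from perfusion, or about 24 half-lives, so any cell that lost the gene would have essentially no protein left. A mean nerve intensity could conceal such patchy loss as merely weaker staining.

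Adding genotype as a covariate would correct a constant offset, but deletion would also flatten the relationship with tumour size, because a cell without the gene cannot upregulate it. Nor would a nonsignificant comparison of twelve against twelve establish that the genotypes are equivalent. Pooling could therefore dilute a true association while appearing adequately powered.

The researcher should group by genotype, using the twelve Cre-negative mice for the primary regression and reporting the Cre-positive mice separately. Twelve is underpowered, so about eight more Cre-negative animals on the same protocol should be sought, with sections stained together and cohort included in the model. Until then, a null result is inconclusive. It is uncertain how much Schwann cell deletion occurs, but the case against assuming there is none is strong.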